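To rank enzymes, biologists often put each into yeast lacking its own version and see how well growth recovers. But a much-engineered strain may have a separate defect, possibly from rearranged chromosomes, that limits its speed. Strong and weak enzymes then tie. The history of a laboratory stock has been mistaken for a fact about the thing being tested.

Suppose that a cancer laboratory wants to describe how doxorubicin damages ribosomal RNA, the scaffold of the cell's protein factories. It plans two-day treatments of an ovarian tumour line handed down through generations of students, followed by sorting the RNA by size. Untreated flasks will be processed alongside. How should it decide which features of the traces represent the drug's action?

Once again an inherited stock is serving as normal, and whatever it has gathered over the years may be credited to the experiment. The tumour line takes the yeast's place, and the RNA trace replaces growth. The hidden contributor, however, may be a lodger: Mycoplasma, a bacterium that can infect cultures without clouding them.

For reasons still unknown, infection can make the damage look neater. Clean cells given chemotherapy typically yield a broad smear of fragments, whereas infected ones can yield a few crisp bands. The laboratory could announce precise cutting that clean cells never perform.

Crisp bands should therefore prompt a Mycoplasma PCR test on the cultures used, before anyone offers a mechanism. Intact RNA in untreated flasks is no substitute. The yeast needs rebuilding, but infected cells can be replaced, or cured and retested, and the experiment repeated. Bands that survive this merit study, since cell death programmes can also produce them. A smear that grows with dose and time, beside intact controls, should be measured as the response.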